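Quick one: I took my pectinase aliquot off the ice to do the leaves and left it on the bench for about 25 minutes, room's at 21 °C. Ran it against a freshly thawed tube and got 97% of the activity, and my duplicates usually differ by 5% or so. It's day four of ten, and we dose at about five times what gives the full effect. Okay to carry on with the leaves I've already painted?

Yes, carry on with the leaves you've painted. A 3% difference is within your usual 5% spread between duplicates, so you have no detectable loss of activity. Even if it were real, you would still be giving about 4.85 times the dose needed for the full effect.

Note the 25 minutes at 21 °C and the 97% result in your day four record, and continue through day ten as planned.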